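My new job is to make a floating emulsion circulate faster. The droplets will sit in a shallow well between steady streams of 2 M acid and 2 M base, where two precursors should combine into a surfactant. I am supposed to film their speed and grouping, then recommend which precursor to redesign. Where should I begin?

First I need to know whether the product moves anything. With feeds like these, one amine and aldehyde emulsion keeps its two vortices when either precursor is absent, and loses its clustering. I could spend weeks tuning the wrong chemistry.

I will run the full mixture and drop each precursor in turn, leaving feeds and depth untouched. Pattern, speed and clustering each get their own column. Marked slowing in both omissions implicates the product, and in just one, that precursor. If neither slows the flow, I will postpone synthesis and explore the feeds.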